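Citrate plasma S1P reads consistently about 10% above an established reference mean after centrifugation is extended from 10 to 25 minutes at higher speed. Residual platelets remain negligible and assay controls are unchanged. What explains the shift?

The likeliest explanation is the longer, harder spin. Once platelets are cleared, spinning citrate blood at 2,000 g or more for 20 minutes or longer can raise S1P slightly. This doesn't hold in every lab, so confirm it in yours. Steady controls only clear the assay.

- Tightly packed red cells may leak S1P, though that's unproven, or lyse if the rotor warms. Check free haemoglobin and temperature.
- Platelets may release S1P before pelleting, despite low final counts. Check platelet factor 4.
- The reference may not be comparable, since population, method or citrate dilution can each account for 10%.

Split blood from five or six donors between both protocols, count platelets and assay it together. If the new spin reads higher, return to 1,000 to 2,000 g for 10 minutes, respinning the transferred plasma if platelets remain. To keep the new spin, multiply the reference mean by the geometric mean of your paired new/original ratios. If they agree, the spin is innocent and you need a local reference mean.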